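Stir catalase into diluted honey, and bacteria grow sooner. The enzyme destroys peroxide, so peroxide gets the credit. But catalase also weakens methylglyoxal, another antibacterial ingredient, by an uncertain route, and the peroxide share can come out too large.

Now take a leaf given streptomycin to stop repair of its photosynthetic machinery. Removal of a protective pigment slows too, possibly in response to the stalled repair, while the customary fluorescence measurement may show nothing extra. Both reagents reach beyond their labels, and routine controls miss it.

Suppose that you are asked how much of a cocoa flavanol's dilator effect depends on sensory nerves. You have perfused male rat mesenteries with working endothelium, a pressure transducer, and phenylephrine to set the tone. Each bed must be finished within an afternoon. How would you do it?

You will want to switch something off and see what remains, which works only if the other contributors carry on unchanged. The customary switch, capsaicin, is your catalase. Endothelial nitric oxide (NO) is your methylglyoxal, and its loss would swell the neural share. The acetylcholine control is your reassuring fluorescence.

What we know about this bed is that capsaicin liberates calcitonin gene-related peptide, or CGRP, which shuts down nearly all stimulated NO production within an hour. Acetylcholine still relaxes normally because prostanoids substitute.

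So assess NO in its own right. Test the flavanol with 10 µM indomethacin, with and without 100 µM nitro-L-arginine given for at least 45 minutes. Look for a capsaicin effect that persists under both inhibitors at matched tone. Then corroborate it with 300 nM CGRP(8–37), the antagonist, in beds that have never seen capsaicin.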